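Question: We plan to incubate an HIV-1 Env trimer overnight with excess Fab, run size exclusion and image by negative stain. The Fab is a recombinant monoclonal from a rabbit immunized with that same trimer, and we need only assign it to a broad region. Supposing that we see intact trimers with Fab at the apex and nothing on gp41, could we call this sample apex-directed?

Best answer: Most people would query the resolution of negative stain, but it is ample for assigning a broad region.

A subtler issue is that you are reading an empty site on a single probe. When a mixture of binders meets one target, the dominant members can probably keep the others out of view. Serum Fabs mapped only on the immunogen can thus appear to lack gp41 antibodies that a related trimer reveals, which is why sera should be mapped on both and the results combined.

That requires a mixture, though, and your Fab is monoclonal. Every molecule has the same specificity, so there is no minority population to uncover. Yes, you could call it apex-directed. Use the matched trimer as planned, and assign the region from that map.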